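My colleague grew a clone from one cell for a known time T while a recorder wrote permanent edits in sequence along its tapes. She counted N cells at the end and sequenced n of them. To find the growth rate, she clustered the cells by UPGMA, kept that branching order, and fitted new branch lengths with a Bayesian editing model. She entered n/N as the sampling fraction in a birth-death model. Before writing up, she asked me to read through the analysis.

The dating step needs to be redone. Although it looks like a refinement, applying an editing model to an unchangeable UPGMA topology can more than double the growth estimate, leaving it worse than one from the simply rescaled tree.

The likely cause, which has not been tested, is that clustering puts some cells in the wrong clade. An ancestor can have only the initial edits found in all its descendants, so these intruders require almost unedited ancestors. The model cannot relocate them and instead packs divisions into the beginning of the experiment, which reads as fast expansion.

I recommend the following revision.

1. Sample topology and division times together, for example with SciPhy in BEAST 2. Fix the origin at T, give tapes separate editing rates, and let insertion probabilities differ. A thousand cells take around two weeks. A random subset should run faster at some cost in precision.
2. If that is out of reach, construct UPGMA from distances that respect edit order and multiply each branch by T/root height. Hold those times constant while fitting a birth-death-sampling model. State that the interval leaves out tree uncertainty and that the dates may be early. This shortcut may fail if tapes filled early or editing rates drifted.
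3. Free the sampling fraction, keeping an n/N run for comparison. The counted value can bias growth, possibly because capture and filtering favor certain cells. Interpret the estimate as an effective parameter.
4. Present r = birth rate − death rate with its interval. The data can identify this difference even though they cannot separate birth, death and sampling.
5. Check exp(rT) against N and ln(2)/r against known doubling times. Check both population size and doubling times in any time-varying model too, since it can reach the right count through impossible early growth.

Simulations support joint inference for recovering trees, but the evidence on growth is narrow, and errors could differ in size or direction here. The last step will help her judge that. Her original dating would be defensible if the topology were independently known.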